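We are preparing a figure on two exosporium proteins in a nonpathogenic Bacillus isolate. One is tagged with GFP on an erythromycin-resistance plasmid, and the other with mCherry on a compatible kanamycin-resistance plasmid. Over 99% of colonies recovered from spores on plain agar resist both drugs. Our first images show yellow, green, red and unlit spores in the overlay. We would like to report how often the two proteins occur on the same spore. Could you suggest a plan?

Rebuild the strain with both fusions integrated in tandem, in single copy, at a neutral site such as the amylase gene. Put a terminator between them and preserve each gene's own promoter and ribosome binding site.

Two plasmids can produce exactly your mixture of colors without any natural difference between spores. Double resistance does not rule this out, since a spore can inherit a marker without displaying a mature fusion. The cause is unsettled, so segregation arithmetic cannot correct your counts.

Integrated fusions are fainter, but usually light up more than nine spores in ten. This is known only for exosporium proteins of one species, so check it in your isolate. Outline a few hundred spores in brightfield, set both channel thresholds with an untagged strain, and classify each spore as double, green only, red only or dark. For each class, give p = count/n, with n the total outlined, and standard error sqrt(p(1 − p)/n). Use several independent preparations. Consider biological heterogeneity only if the mixture persists after integration.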